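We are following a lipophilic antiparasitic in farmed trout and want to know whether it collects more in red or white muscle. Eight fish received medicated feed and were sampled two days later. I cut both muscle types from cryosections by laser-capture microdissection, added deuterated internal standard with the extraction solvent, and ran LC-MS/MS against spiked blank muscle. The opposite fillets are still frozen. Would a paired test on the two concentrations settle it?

Microdissected samples can yield only part of their drug, and that part can differ between tissues by enough to reverse their ranking. Your standards never went through sectioning or dissection, and were never bound in living muscle, so they cannot reveal early losses or incomplete release.

Before running the test, use those fillets. Dissect red and white muscle by hand from each fish, homogenize them separately, and assay them conventionally. Check the drug's stability in both under your handling conditions, and keep bench time short.

For each fish and muscle type, divide the microdissection concentration by the homogenate concentration. The geometric mean across fish, with its confidence interval, is that muscle's recovery factor, f. Then calculate:

Corrected red-to-white ratio = raw ratio × f(white) / f(red).

Include the uncertainty of both factors, plot the two methods before and after scaling, and identify scaled values in your report. Evidence for unequal recovery is narrow, so your compound may behave well. If the factors match, your raw ratio stands.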